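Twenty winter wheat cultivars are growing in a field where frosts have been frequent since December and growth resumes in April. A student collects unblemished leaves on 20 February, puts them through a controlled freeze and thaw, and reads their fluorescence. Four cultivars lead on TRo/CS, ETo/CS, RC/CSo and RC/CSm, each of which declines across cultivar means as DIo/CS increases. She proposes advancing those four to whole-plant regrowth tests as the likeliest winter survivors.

**1. When does a ranking like this mislead?**

It is unreliable when leaves come from freshly hardened plants that have not yet experienced prolonged natural frost.

**2. Does that apply here?**

It does not, because her February leaves had about two months of frosts behind them. Accordingly, trapping, electron transport and reaction-center density all run opposite to dissipation (DIo/CS), as expected in acclimated material.

**3. What comes next?**

She should read higher scores as greater hardiness and advance the four leaders as proposed, with no need to resample.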